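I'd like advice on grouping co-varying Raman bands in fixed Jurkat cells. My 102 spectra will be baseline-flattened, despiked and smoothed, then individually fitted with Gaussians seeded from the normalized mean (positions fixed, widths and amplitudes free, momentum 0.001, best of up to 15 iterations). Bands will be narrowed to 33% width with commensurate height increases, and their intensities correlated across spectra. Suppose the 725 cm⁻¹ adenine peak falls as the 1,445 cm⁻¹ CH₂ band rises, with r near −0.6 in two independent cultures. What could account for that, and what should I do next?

The 725 cm⁻¹ band mainly reports adenine in nucleic acids, while 1,445 cm⁻¹ reports CH₂ groups in lipid and protein. A Jurkat cell has a large nucleus and a thin rim of cytoplasm, so a sampled volume containing more of one contains less of the other. Differences between cells in lipid content or cycle stage can add to this.

Processing could conceivably distort the trend. However, narrowing to 33% width multiplies every fitted height by about three, preserving area and leaving correlations between those heights unchanged. Fitting can trade intensity between neighbours, but these bands are 720 cm⁻¹ apart. The choline band near 717 cm⁻¹ could leak into the adenine fit, although that would tend to make the correlation with CH₂ positive. Independent fitting noise would weaken the correlation, and incomplete convergence would mostly hold amplitudes near their common seed. Creating r near −0.6 would require an opposing error accounting for about a third of the variance, which is unlikely with reasonable fits.

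Normalization matters if it is also applied to individual spectra, because dividing by a total makes one component's share fall when another rises. Normalizing only the seed has no such effect. Without individual normalization, variation in focus or cell thickness tends to move both bands together, working against the observed sign.

The likeliest reading is therefore a real compositional contrast between nucleic-acid-rich and lipid- or protein-rich material, and the bands can provisionally be placed in opposing groups. Next, check whether 725 tracks the nucleic acid bands near 785 and 1,575 cm⁻¹, and whether 1,445 tracks lipid near 1,300 or protein near 1,003 cm⁻¹. Direct integration of the unfitted bands provides a quick confirmation. Mapping several cells, or comparing whole-cell averages, will then distinguish sampling position from differences between cells. The correlation alone does not imply that one component is being converted into the other.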